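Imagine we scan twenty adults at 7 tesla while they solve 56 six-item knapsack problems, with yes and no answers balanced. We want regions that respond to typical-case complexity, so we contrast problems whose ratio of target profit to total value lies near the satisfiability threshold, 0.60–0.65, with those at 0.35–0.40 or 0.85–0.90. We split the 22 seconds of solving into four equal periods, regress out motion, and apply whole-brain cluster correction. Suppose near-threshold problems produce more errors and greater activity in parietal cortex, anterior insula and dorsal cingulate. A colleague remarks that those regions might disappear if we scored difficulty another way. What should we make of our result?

I'll ask what each step does besides its intended job. Choosing by profit ratio also selects the answer, since low ratios mostly give yes and high ratios mostly no. But pooling both tails, with answers balanced, largely cancels answer and target size. Motion regression and cluster correction may discard weak signals, but are unlikely to manufacture this pattern.

The fixed periods could include idle time once an easy problem is solved. Late differences might then reflect longer engagement, which I can examine across the four periods. Longer work is itself an expected consequence of complexity, though, so the contrast remains meaningful.

Then there is the high/low label. Would another score erase these regions? It would have to rank the problems quite differently, and would then be measuring something else. Threshold proximity is what defines typical-case complexity, it was fixed independently of the brain data, and the extra errors confirm that it captures difficulty. A related score would probably shift cluster boundaries while leaving the main pattern.

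I'd accept the result: parietal cortex, anterior insula and dorsal cingulate respond more to problems of high typical-case complexity, consistent with their general role in demanding cognition. The colleague's remark raises a separate question and doesn't undermine that finding.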